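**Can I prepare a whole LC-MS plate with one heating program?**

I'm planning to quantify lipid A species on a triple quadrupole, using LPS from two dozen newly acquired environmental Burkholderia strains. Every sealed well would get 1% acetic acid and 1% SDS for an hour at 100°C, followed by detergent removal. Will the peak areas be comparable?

Only if every sample cleaves. Within B. pseudomallei, LPS can resist that treatment in one strain, perhaps owing to its core, and your strains could conceivably vary too.

Pilot each beside a known cleaver, checking equal treated and untreated loads for loss of intact LPS by silver-stained SDS-PAGE. For holdouts, use 2% acid and 2% SDS, then 4% each if needed, pulling hourly aliquots for four hours. Back up any escalation with another hydrolysis method and an acid-damage control. Plate the strains that pass, and process the others separately, as gently as their gels allow.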